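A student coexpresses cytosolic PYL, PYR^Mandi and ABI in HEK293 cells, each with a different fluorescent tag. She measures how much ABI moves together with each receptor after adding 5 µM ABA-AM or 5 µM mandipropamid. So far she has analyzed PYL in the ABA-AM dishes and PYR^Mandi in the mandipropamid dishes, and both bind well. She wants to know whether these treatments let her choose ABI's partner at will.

**1. What should the unanalyzed pairs show?**

Expect weak PYR^Mandi–ABI binding with ABA-AM, because the engineered receptor still responds to its parent's ligand. Expect no detectable PYL–ABI binding with mandipropamid.

**2. Won't competition from PYL prevent the unwanted binding?**

No. It persists at 5 µM, so strong intended binding does not prove selectivity.

**3. What should she change?**

She should titrate ABA-AM toward 200 nM, where off-target binding should fall below 10% while PYL still responds. Evidence across cell types is thin, so she should measure both pairs at each dose.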